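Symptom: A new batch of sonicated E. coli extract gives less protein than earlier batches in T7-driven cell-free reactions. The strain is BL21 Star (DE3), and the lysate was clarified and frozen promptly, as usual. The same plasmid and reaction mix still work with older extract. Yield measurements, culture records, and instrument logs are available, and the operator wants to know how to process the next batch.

Likely cause: The cells may have received too much sonication energy. This strain normally needs no run-off, the warm incubation that follows clarification, but that holds at optimal lysis. After about double the optimal energy, omitting run-off leaves recoverable activity unused.

Diagnosis: Divide the logged joules by the milliliters sonicated. Read roughly 270 J/ml as low, 540 as optimal, and 1,070 as excessive. These benchmarks assume 1 ml portions on ice, 1.3 ml of buffer per gram of cells, a 3 mm probe, 50% amplitude, and alternating 10-second pulses and rests. Other arrangements need their own calibration.

Remedy: Bring fresh lysate to 3 mM DTT and centrifuge for 10 minutes at 12,000 × g and 4°C. Then let the dose decide.

- If it was excessive, incubate the supernatant for an hour at 37°C, centrifuge again, and flash-freeze aliquots of the cleared liquid.
- If it was optimal, freeze without incubation. This combination is usually best, so aim for it in future.
- If it is unknown, or you have changed to an unfamiliar strain, process half each way and compare them.

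Prevention: Set energy and run-off in the same experiment, because adjusting them separately conceals the reversal. Make twelve extracts covering half, one, and two times the expected optimal energy, both treatments, and exponential and stationary harvests. Measure soluble target protein in triplicate after 20 hours at 30°C. A GFP control cannot reliably choose for another protein.

Verification: Within each dose and harvest, calculate treated yield divided by untreated yield. A value above one favors run-off and is expected after excessive sonication. Check the energy by run-off interaction with ANOVA and repeat the chosen procedure on an independent batch.

Limits: Recovery may be partial, and its size is poorly established. This advice has not been verified for other lysis methods or native E. coli promoters.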